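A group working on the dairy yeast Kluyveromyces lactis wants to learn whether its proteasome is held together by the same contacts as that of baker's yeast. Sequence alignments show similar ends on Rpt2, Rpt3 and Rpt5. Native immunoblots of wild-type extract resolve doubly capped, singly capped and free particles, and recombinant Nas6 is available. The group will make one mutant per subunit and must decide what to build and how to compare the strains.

Start with what produces a band. A regulatory particle stays on the core through several contacts, including three-residue HbYX motifs seated in pockets. A mutant reports only the contribution that its mutation actually removes.

Deleting the final residue displaces the terminal carboxylate but leaves two motif residues. An unchanged band could therefore mean either an unimportant tail or an incompletely disabled one. In baker's yeast, this small deletion sensitizes Rpt3 and Rpt5 mutants to Nas6, yet Rpt2's weaker contribution appears only when all three residues go. With one allele per tail, it follows that you should remove the whole motif.

Next, a weakened complex can remain assembled while its concentration, around 1 µM in baker's yeast cells, comfortably exceeds its dissociation constant. Revealing the weakness therefore calls for a challenge, which Nas6 supplies.

1. Delete the last three residues of each subunit in separate strains. Confirm viability and starting 26S. Both are adequate in baker's yeast, so do not retreat to milder alleles in advance.
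2. Extract mutants and wild type with 1 mM ATP and 5 mM magnesium chloride.
3. Add 0, 0.1 and 1 µM Nas6. For faint responses, work toward 10 µM, provided wild type stays intact.
4. Immunoblot native gels for both particles. Require loss of doubly capped proteasomes and gain of free regulatory particle relative to each untreated extract. Peptidase overlays alone confuse disassembly with impaired gate opening.
5. Confirm that ATPγS preincubation blocks the change and that Rpn14 cannot replace Nas6. The Rpt3 and Rpt5 mutants are the likeliest positive controls.
6. Check in cells by overexpressing Nas6 and scoring growth at high temperature.

Sensitivity indicates a weakened interface, without distinguishing active separation from trapping of released particles. Resistance does not establish normal docking. The three-residue rule is unproven in K. lactis, and testing it would require comparing both deletion lengths there.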